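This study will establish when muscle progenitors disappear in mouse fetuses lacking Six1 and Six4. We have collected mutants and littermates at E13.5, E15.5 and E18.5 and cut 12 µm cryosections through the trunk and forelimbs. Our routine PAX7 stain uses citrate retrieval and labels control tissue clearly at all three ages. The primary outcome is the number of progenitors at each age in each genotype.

Optimize the stain on mutant muscle before scoring any age. Loss of SIX regulators may leave progenitors with too little PAX7 for a protocol that suits littermates, which would date their disappearance too early.

Adjacent mutant sections will receive citrate, acetone, or citrate followed by acetone, alongside no-primary controls. Acetone treatment will last 10 minutes at −20°C, with 10 minutes of air-drying before the block. This pilot is needed because support for acetone is qualitative and comes from a different genotype. It will use residual back muscle, since these mutants lack limb muscle altogether.

The condition that best resolves specific mutant nuclei will be applied to every fetus. Counts will be divided by myosin-positive area, and brightness will be analyzed separately among identically processed slides.

We will interpret a zero as absence only if the same protocol finds progenitors in mutants at another age or site, and independent markers such as MYOD and myogenin support that reading. Otherwise, we will record it as nondetection.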